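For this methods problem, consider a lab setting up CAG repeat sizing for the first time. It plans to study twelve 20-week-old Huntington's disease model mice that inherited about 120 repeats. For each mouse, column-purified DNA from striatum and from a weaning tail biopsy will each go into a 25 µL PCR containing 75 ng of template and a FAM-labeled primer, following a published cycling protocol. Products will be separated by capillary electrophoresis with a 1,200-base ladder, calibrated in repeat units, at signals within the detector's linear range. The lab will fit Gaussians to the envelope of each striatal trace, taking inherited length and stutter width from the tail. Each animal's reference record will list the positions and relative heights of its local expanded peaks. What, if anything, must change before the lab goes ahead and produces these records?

Is there enough template? At about 6 pg per diploid genome, 75,000 pg ÷ 6 pg gives 12,500 copies of a heterozygous mutant allele. That is ample if most of them amplify.

Could the measurement distort the pattern? FAM and the repeat itself alter mobility, but calibration in repeat units handles that. The ladder comfortably covers 120 × 3 = 360 bases plus flanks and expansions, and linear signals exclude saturation. Weaning tail is a reasonable inherited baseline, although stutter broadens somewhat in longer alleles.

Does the column matter? Its fragments are generally far longer than this amplicon, so shearing should lose few templates.

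But do I know that most copies amplify? I don't. Long, GC-rich repeats fold and copy inefficiently, and heating can damage templates. If only a small fraction starts amplifying early, individual molecules could contribute disproportionately, especially among rare expansions. For illustration, a length class holding 1% of alleles, with 5% participating, has 12,500 × 0.01 × 0.05, or about six founders.

Would the fit expose that? No, because a chance founder acquires the same stutter as a real population and can produce a convincing Gaussian. Nor would the tail, whose molecules are nearly all one length. Overall expansion might be reliable while the local peaks, which are exactly what the records preserve, vary between reactions.

What would I change, then? I would keep the chemistry but run three independent PCRs from each striatal extract, since reinjecting one product cannot test this. I would record only peaks that recur, with their variation in position and height, and report the overall distribution where none do. I expect the broad expansion to reproduce and am fairly confident of that. Spurious local peaks are only a risk, but one reaction cannot exclude them.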